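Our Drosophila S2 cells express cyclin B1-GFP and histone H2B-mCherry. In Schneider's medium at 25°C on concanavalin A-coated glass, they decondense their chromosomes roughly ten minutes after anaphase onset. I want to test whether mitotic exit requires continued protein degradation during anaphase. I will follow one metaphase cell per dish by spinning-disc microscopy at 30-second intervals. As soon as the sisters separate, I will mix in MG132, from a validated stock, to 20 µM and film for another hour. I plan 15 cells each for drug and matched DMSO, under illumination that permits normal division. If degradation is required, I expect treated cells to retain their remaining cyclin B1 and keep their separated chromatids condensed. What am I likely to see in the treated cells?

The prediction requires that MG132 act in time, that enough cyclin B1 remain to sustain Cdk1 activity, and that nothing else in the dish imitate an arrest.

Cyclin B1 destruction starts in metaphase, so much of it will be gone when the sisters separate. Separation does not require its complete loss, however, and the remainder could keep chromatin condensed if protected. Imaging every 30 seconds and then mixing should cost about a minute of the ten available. Everything then rests on whether the drug can shut down proteolysis in these insect cells within the remaining nine. Nothing in the setup establishes this, since stock validation concerns potency and the DMSO dishes control for solvent and handling. A slower response would let the residual cyclin disappear as usual.

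First principles expose this gap without filling it. The missing fact is empirical: in S2 cells, 20 µM MG132 usually has to be present for some 30 to 60 minutes before sister separation to hold them in anaphase. Sluggish entry may be responsible, though that is untested, and the interval is only loosely defined.

The likely observation is thus continued loss of cyclin B1-GFP and decondensation roughly ten minutes after onset in both groups. An unchanged rate of GFP loss in the earliest treated cells would confirm that inhibition came too late, leaving the requirement for degradation untested.

The drug should instead be added to a dish in which many metaphase positions have been recorded. Plotting each cell's fate against the time from addition to separation will locate the useful interval, between early cells that exit normally and those that never leave metaphase. Only cells in that interval can show whether preserving cyclin B1 goes with keeping separated chromatids condensed.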